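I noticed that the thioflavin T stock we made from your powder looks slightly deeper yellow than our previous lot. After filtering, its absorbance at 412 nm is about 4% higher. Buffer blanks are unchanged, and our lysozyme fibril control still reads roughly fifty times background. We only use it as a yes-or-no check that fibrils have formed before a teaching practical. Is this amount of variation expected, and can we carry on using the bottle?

Yes, that much variation is expected, and you can carry on using the bottle. A 4% difference in absorbance is easily explained by weighing, pipetting and small differences in dye content or moisture between lots. A slightly deeper yellow is also unremarkable. Your unchanged blanks and a fibril control at fifty times background show that the dye is doing its job, with a wide margin for a yes-or-no check.

There is no need to adjust anything, but if you'd like successive stocks to match, set their concentration by absorbance after filtering. Dilute a sample in water to read between about 0.2 and 0.8 at 412 nm, and use an extinction coefficient of about 36,000 per molar per centimeter. A final concentration of 10 to 20 micromolar, with excitation near 440 nm and emission near 485 nm, suits this kind of check.

Keep the powder dry, tightly capped and dark at the temperature on the label. Store the filtered stock wrapped in foil in the fridge, where it will generally last a few weeks, and make the working dilution on the day.

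Before each practical, read dye in buffer, dye with unheated lysozyme and dye with known fibrils. Mix the fibrils just before sampling, because they settle and can give a misleadingly weak reading. It is also handy to freeze a few aliquots of a good preparation, so that you have both a positive control and a backup for the class. If that control ever drops substantially or the blank climbs, make a fresh stock from the same powder first.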